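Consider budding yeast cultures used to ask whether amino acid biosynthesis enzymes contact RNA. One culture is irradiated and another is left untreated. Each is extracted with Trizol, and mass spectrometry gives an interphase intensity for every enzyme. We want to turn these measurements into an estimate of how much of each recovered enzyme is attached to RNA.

Repeat with isotope-labeled cultures, pooled equally before extraction. To see why, write the irradiated intensity as CL = B + F, meaning bound plus free. A separate control gives less than F, because crosslinked complexes increase free-protein recovery, so subtraction overstates B.

Pooling makes nCL = F. Hence B = CL − nCL, total free protein is 2 × nCL, and the recovered bound fraction is (CL − nCL)/(CL + nCL).

Conclude binding only when RNase strengthens the enzyme's normal-mass immunoblot band. Evidence comes mainly from human cells, so check known yeast binders and nonbinders alongside.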